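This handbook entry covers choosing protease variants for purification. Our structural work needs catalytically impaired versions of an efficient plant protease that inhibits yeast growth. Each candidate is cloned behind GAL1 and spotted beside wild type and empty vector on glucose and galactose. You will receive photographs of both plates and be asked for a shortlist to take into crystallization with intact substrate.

Shortlisting only variants that grow on galactose can discard strongly impaired ones, because induction may make slight activity inhibitory.

1. Spot independent, glucose-grown transformants at matched densities, since glucose growth cannot verify loading.
2. Read glucose first, because leaked wild-type enzyme may already inhibit growth.
3. Keep variants that outgrow wild type there, even if they fail on galactose. If everything grows normally, compare on galactose, titrating expression if all candidates fail.
4. Check protein production and in vitro activity, since this approach has limited validation and growth cannot prove inactivity.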